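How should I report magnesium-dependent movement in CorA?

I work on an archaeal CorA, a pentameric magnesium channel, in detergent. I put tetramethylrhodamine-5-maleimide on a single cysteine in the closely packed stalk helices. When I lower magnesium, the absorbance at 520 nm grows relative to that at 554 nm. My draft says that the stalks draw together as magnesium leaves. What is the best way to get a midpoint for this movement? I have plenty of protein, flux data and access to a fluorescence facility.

First test the direction, since stalks moving apart could produce the same spectra. Your growing band shows more face-to-face rhodamine pairs. On such a short tether, dyes can be crowded together yet unable to turn into a stack until the bundle loosens. That explanation is tentative and its generality is unknown, so calibrate the band against independently established CorA states and treat it only as their signature.

For proximity, use the depolarization caused by excitation hopping between dyes (homo-FRET).

1. Label one portion at 0.05 dye per subunit and another at 0.5. The fraction of pentamers with k dyes is C(5,k)p^k(1−p)^(5−k), where p is the labeling fraction. About nine in ten labeled pentamers will have a lone dye in the first portion, and over four in five will have several in the second.

2. Take both through the magnesium series. Record A520/A554, mean emission wavelength and anisotropy, r = (IVV − G·IVH)/(IVV + 2G·IVH). Here G = IHV/IHH, with the excitation polarizer listed first. The lightly labeled portion should stay nearly flat. Otherwise, something besides neighboring dyes is affecting the signal.

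3. Subtract heavy-label r from light-label r. This is the deciding comparison: a difference that shrinks as magnesium leaves indicates separation, whereas a growing difference supports your draft.

4. Before believing either result, make sure mean lifetimes agree across both portions and the whole series. A quenched dye has less time to depolarize, which can mimic separation.

5. Collect anisotropy decays and fit two exponentials, using one slow tumbling time for both portions at each magnesium level. Very fast hopping will appear as a lowered starting anisotropy.

6. Give each readout its own sigmoid, since their midpoints need not coincide, and compare them with your flux data. Quote the anisotropy midpoint for the movement. Actual distances would require a model covering dimers and the mixture of labeled species.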